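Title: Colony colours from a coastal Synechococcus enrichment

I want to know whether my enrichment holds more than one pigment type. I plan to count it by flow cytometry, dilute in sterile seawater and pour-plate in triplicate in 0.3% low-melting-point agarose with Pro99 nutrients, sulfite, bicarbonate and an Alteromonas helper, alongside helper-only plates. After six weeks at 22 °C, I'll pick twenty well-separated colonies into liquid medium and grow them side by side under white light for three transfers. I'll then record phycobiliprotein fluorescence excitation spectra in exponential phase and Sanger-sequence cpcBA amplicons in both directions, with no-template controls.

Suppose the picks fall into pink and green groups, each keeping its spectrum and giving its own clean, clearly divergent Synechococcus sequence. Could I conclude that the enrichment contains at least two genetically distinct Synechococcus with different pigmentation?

Colour in Synechococcus reflects physiology as well as ancestry, so I first wonder whether one organism could produce both groups. Colonies on a plate experience different shading and nutrient supply, nitrogen starvation degrades phycobiliproteins, and some strains adjust their chromophores to the colour of the light. Here, though, the spectra come from exponentially growing cultures kept side by side under the same light for three transfers. That should dilute out differences carried over from the plate. Excitation spectra also show which pigments collect the light, so a merely paler culture is unlikely to pass as another type.

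Could something else growing in the picks explain the contrast? Alteromonas makes no phycobiliproteins and lacks cpcBA, and the helper-only plates test for phototrophs introduced with the helper or medium. A green alga might look convincing by eye, but would not explain both a phycobiliprotein spectrum and a distinct Synechococcus sequence. A substantially mixed colony should give overlapping Sanger peaks. A minor passenger could escape detection, but would hardly make sequence track colour consistently across the picks.

I also ask whether the sequence difference could be artificial. Polymerase errors would not create clear, group-specific divergence in directly sequenced amplicons read both ways, and the no-template controls address reagent contamination. A few months of culture might yield a pigment mutant, but not extensive sequence divergence. Pigment genes can move between lineages, which limits cpcBA for assigning clades, yet organisms carrying clearly different versions are still genetically distinct.

Finally, the types may plate with very different efficiencies, and twenty picks could miss rare ones. That would distort their proportions and understate diversity, but it cannot create a second type, and the claim is only a minimum.

I would go ahead as planned. Given those results, I would be very confident that the enrichment contains at least two genetically distinct Synechococcus with different pigmentation, and I see little risk that acclimation, contamination or selective recovery would overturn that reading.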